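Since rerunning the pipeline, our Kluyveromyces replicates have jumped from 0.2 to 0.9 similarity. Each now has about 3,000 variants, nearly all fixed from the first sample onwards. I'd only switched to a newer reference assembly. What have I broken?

Most likely the new assembly comes from a different strain than your ancestor, so you're now calling the differences between those two strains. Variants fixed from the first sample onwards were almost certainly there before the experiment began. Every replicate shares them, which swamps the few evolved mutations and pushes similarity to 0.9.

The quickest check is to compare the strain names on the two assemblies and run your ancestor's reads through the new pipeline. If the ancestor carries the same 3,000 variants, you have your explanation. Without ancestral reads, check that the same set appears in every replicate's first sample.

If you already subtract ancestral variants, that step has probably stopped working, because the ancestor VCF or repeat mask still uses the old coordinates or chromosome names. Regenerate both against the new assembly. A less likely cause is error in the assembly itself, which I'd suspect if it's the same strain, was built from long reads, and the calls are mostly single base indels in homopolymers. Subtraction handles that too, though the old reference may then be the better one.

To fix it, call the ancestor and all samples jointly against one reference, remove sites where the ancestor is already fixed for the alternative allele, and recompute similarity on what remains. Exclude sites with less than about 10x ancestral coverage too, so missing data don't pass for new mutations. If you have no sequenced ancestor, subtract variants above about 90% in the first sample of essentially every replicate. Don't filter on sharing at later time points, since that would discard real parallel evolution.

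Similarity should then fall back to somewhere near 0.2, and most of your earlier mutations should reappear, although you'll need to match them by gene or lift over the coordinates. If the old assembly is closer to your strain, going back to it is perfectly reasonable, and Liftoff can transfer the newer annotation onto it.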